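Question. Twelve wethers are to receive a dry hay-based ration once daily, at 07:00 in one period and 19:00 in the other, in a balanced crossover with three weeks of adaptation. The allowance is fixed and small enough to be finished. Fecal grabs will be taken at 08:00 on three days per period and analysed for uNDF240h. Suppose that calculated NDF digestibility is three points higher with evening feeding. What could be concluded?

Model answer. A change in intake could alter digestibility, but the fixed, fully eaten allowance excludes it.

The treatment moves a daily event while the measurement stays at one clock time. Any rhythm that follows the event will then be observed at two different phases, and a shifted curve can be mistaken for a raised one.

Morning-fed sheep would be sampled one hour after their meal, and evening-fed sheep thirteen hours after. In dairy cows given a dry ration each morning, fecal uNDF240h and the digestibility calculated from it tend to be lowest at 0–4 hours and near their peak at about 12, probably because digesta move unevenly. If sheep behave similarly, evening feeding would look better even with identical daily digestion. That is only a suspicion, but it prevents the conclusion that evening feeding helps.

Samples should be scheduled by hours since feeding. For the cows, a single collection at about 8 hours, or an averaged pair at 12 and 24, should approach the daily mean. Those times cannot be assumed for another species or an evening meal, so the daily curve must first be measured under both treatments. Collect every 2–3 hours around the clock for three days, then pool equal dry weights by animal and period and compare the composites. A real benefit should persist in them, whereas an artefact of timing should disappear.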